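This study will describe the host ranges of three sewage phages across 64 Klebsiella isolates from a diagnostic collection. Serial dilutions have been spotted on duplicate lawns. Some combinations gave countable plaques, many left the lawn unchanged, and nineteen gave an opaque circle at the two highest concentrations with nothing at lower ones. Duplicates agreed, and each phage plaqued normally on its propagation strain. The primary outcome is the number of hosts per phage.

The nineteen zone-only pairs will be classed as undetermined until tested in liquid culture. Scoring them negative could lose hosts, since a phage can produce progeny without spreading enough to form a plaque. Scoring them positive would admit non-productive effects such as capsule digestion. Matching duplicates cannot separate these explanations.

For each pair, we will infect exponential-phase broth at about 0.1 phage per cell, measure the starting titre, and shake for 24 hours at 37 °C. We will then remove cells and titrate on the propagation strain. Controls will comprise phage in cell-free medium, phage with its propagation strain, and the isolate alone.

The endpoint will be log10(final titre / starting titre), from at least two independent experiments in duplicate. A reproducible rise exceeding both titration error and any cell-free change will count as amplification. Borderline results will be repeated.

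Host totals will include plaquing and amplifying isolates, with the assay identified. Other tested pairs will be reported as "no amplification detected under these conditions". Efficiency of plating will be calculated only from countable plaques.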